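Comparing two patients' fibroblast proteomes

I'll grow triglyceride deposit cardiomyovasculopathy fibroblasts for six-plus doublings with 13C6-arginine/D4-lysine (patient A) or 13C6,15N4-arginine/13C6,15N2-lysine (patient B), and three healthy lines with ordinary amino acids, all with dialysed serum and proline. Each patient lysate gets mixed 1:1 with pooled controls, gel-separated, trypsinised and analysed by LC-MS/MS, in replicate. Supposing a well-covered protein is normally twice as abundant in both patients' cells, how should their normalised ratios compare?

Each of your ratios compares a patient's labelled peptides with the same light control pool, so the question is whether the two labelling schemes introduce different errors that survive normalisation.

The clearest asymmetry is patient A's D4-lysine. Deuterated peptides can elute slightly earlier than their light partners, whereas the carbon and nitrogen labels essentially co-elute. This could distort a ratio taken from one scan, but the shift is usually small relative to the peak width, and integrating both full peaks removes most of the effect. The four-dalton spacing also lets the natural isotope tail of a long light peptide overlap its labelled partner. For typical tryptic peptides that contributes a few percent or less. A well-covered protein has many peptides, including arginine peptides with neither problem, so these effects are far too small to make one patient appear unchanged.

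Incomplete labelling would not cancel perfectly either, because residual light patient protein is counted as control. After six doublings, however, at most about 1.6% of the original protein remains, even before turnover. That takes a true ratio of 2 to about 1.9 before normalisation, and similarly in both patients.

Finally, arginine-to-proline conversion drains signal from labelled peptides only, so the light controls would not offset it. Your added proline suppresses this, and it would take substantial residual conversion across many of the protein's peptides to move its median appreciably. All the cultures share dialysed serum and proline, and mixing before the gel makes later losses common to each pair.

You should see normalised patient/control ratios close to 2 for both patients, or about +1 in log2, provided most proteins are unchanged so that median normalisation corrects the mixing error. Expect ordinary scatter of roughly 10–20%, with no important systematic difference caused by the two label sets.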